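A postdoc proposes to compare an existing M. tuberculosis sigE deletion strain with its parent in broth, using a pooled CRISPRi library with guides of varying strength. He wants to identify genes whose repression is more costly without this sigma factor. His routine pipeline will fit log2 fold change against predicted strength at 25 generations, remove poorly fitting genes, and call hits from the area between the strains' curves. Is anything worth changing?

The filter and the single score both need revising. In M. tuberculosis strain comparisons, some genes fit poorly because they show no dose response, and these tend to be already very sensitive genes that become more so in the mutant. The filter would remove them, and area can miss them even if they stay.

He should restore flat, strongly depleted genes and add the score f_deletion(0) − f_parent(0), which is negative when the weakest knockdown is predicted to cost the deletion strain more. A suitable Bayesian curve is f(s) = B/(1 + exp(−H(s − M))), for strength s from 0 to 1, plateau B, steepness H and midpoint M. Negative midpoints and nonzero starting values must be allowed. A gene qualifies if either score's 95% posterior interval excludes zero.

Unstable intercepts might account for many additions. He should therefore see whether each added gene's raw weak guides consistently separate the strains more than similarly depleted guides against uncalled genes do.

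I recommend proceeding with both scores and reporting all qualifying genes as candidates, tagged by score.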